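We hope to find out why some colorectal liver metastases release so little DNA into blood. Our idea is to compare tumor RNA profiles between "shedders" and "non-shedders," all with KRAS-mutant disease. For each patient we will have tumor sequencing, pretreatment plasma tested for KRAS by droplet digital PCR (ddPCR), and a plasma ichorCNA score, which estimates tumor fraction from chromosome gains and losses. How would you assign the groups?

The usual rule makes every ddPCR negative a non-shedder, yet in RAS/BRAF-mutant colorectal liver metastases some negatives exceed 5% by ichorCNA, probably because tumor DNA was missed. A fixed score cutoff is unsafe too, since low-burden scores stall near 5% in some datasets and keep dropping in many others.

Locate your own floor using known low-burden patients and healthy donors outside your reference panel. For negatives well above it, seek a second tumor mutation in plasma. Move matches to the shedders and leave the others unassigned. Call the low-scoring negatives, zeros included, "shedding not detected," and then compare RNA profiles.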